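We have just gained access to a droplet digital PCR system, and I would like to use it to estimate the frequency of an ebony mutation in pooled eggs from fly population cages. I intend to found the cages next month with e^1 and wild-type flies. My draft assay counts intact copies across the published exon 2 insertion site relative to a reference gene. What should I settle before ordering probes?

Most people would treat every copy amplified across that site as wild type and obtain the mutant frequency by subtraction. However, e^1 chromosomes can give a normal-sized product there. They would then be counted as intact, and your estimate could stay near zero whatever the true frequency.

Not every laboratory finds the same thing, so run ordinary PCR across the site on your dark homozygotes. A wild-type-sized band means you should not order that probe.

If any ebony loss-of-function allele will serve, found the cages with e^11 after about six generations of outcrossing. Its deletion of roughly 500 bp is visible on a gel. Sequence the breakpoints in your stock and put your assay inside the deleted segment. Then calculate mutant frequency as 1 − (target copies ÷ autosomal reference copies). Wild-type, heterozygous and homozygous controls should give about 0, 0.5 and 1.

Check loss of Ebony by immunoblot, since e^11 can have elevated RNA without detectable protein. If e^1 is essential, validate a tightly linked polymorphism and count that instead.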